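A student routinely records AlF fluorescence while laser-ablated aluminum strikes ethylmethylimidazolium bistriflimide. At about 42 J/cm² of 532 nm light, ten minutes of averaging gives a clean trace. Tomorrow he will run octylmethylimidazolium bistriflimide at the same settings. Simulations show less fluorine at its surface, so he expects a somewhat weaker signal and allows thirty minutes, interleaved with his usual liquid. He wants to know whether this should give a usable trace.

Both liquids contain the same anion.

Question 1: When would a modest time allowance be unsafe?
It is unsafe when the anion changes. Replacing bistriflimide with triflate can cut AlF tenfold or more despite similar fluorine exposure, so each anion needs its own measured response.

Question 2: Does that apply here?
No, he already has this anion's response. At high fluence, the longer chain should cost only about a fifth of the signal.

Question 3: Should he proceed?
Yes. Even with background dominating, he needs roughly 10/0.8², or 16 minutes, so thirty is ample.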